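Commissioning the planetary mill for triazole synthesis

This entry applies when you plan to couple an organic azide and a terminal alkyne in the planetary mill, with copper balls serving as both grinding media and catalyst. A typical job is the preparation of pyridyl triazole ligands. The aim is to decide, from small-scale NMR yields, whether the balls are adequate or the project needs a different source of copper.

1. Check that the azide withstands heat and impact, and free it of sodium azide. Milling delivers both stresses, and sodium azide forms explosive substances with copper or dichloromethane.

2. Schedule four runs: three hours and eight hours, each with and without sodium ascorbate. This is the essential step, because one brief run on metal alone can be deceptive. Over copper mesh, a bulky tetraphenylethene pair reaches only about a tenth of full yield in three hours. Ascorbate approximately triples that, and eight hours with ascorbate more than doubles the improved figure. Copper balls and pyridyl substrates may or may not benefit, which is why the runs without it are needed too.

3. Load the smallest suitable jars with about 0.025 mmol of alkyne and 1.5 equivalents of azide each. Keep the balls, their cleaning, the speed and any grinding liquid identical, so that differences can be assigned to additive or time.

4. Add 1.0 equivalent of sodium ascorbate, 5.0 mg at this scale, to the two designated jars. Do not omit it on the grounds that the copper is already metallic. Mesh is metallic too, and if ascorbate acts by releasing Cu(I) from an oxide film, the state of the bulk metal would be a poor guide.

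5. Mill for the assigned times, leaving cooling pauses out of the count. Finish the long runs even when the short ones look bad, since much of the product could form after the third hour.

6. Extract each jar and its balls thoroughly, add a weighed internal standard, and measure the yield by NMR. This keeps purification losses out of the comparison.

7. Choose the conditions. If both eight-hour yields are low, select another copper source. Otherwise, keep the balls and write the ascorbate and the longer time into the ligand procedure wherever each clearly pays.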